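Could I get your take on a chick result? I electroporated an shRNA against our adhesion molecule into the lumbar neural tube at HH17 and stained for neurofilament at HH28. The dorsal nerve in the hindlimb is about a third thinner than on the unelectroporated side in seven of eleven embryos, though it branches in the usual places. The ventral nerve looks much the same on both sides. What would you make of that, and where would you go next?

My best bet is that fewer axons are entering the dorsal nerve, through loss or stalling of lateral LMC neurons. Tighter bundling or ventral misrouting could also do it, and seven of eleven is plausible with variable electroporation.

1. Section the embryos you have and count Foxp1/Lhx1 double-positive neurons on both sides, checking whether thinning tracks electroporation strength. Fewer cells suggests death or altered specification, so check cleaved caspase-3 around HH24.
2. Run a scrambled hairpin, since shRNA toxicity can mimic this, then confirm with a second hairpin or resistant rescue.
3. If counts are normal, backfill from ventral limb muscle. Labeled Lhx1-positive motor neurons indicate misrouting, which ventral nerve width could easily hide.
4. If backfills are normal, compare proximal and distal nerve cross sections to separate stalling from tighter packing.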